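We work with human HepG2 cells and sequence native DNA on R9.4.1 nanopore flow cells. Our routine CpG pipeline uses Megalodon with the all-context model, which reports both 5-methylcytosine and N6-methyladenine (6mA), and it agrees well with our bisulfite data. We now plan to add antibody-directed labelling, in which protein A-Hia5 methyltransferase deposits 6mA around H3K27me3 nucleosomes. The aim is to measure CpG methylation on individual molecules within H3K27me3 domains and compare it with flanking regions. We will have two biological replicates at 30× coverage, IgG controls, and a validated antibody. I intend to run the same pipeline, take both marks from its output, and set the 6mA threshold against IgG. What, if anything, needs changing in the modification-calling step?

My bisulfite agreement shows that the pipeline calls CpG methylation well on native HepG2 DNA, which has essentially no 6mA. I need to know whether that carries over to labelled DNA.

Coverage and replicates address sampling noise, and the validated antibody addresses targeting. IgG gives me background labelling and false 6mA calls, including those provoked by native 5mC, so it is a reasonable basis for the 6mA threshold.

The reverse interference is not covered. An R9.4.1 pore senses about five or six bases at once, so a methylated adenine near a CpG shifts the same current used to call that cytosine. The model reports both marks, but that does not establish that it separates them when they sit together. Hia5 will put 6mA preferentially in H3K27me3 domains, so any resulting error would follow my exact comparison and could create or hide a difference from the flanks. It would recur in both replicates, and IgG has too little 6mA to expose it.

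Could I simply switch to a CpG-only model? One trained without 6mA could also misread the shifted current. Comparing with bulk bisulfite would catch a gross error, but could not tell me whether the heavily labelled molecules are miscalled or really different. I need DNA whose CpG state is known.

So I will not take both marks from the output unchecked. I will first sequence amplified, unmethylated DNA and an M.SssI-methylated aliquot, each with and without Hia5 treatment, and measure CpG errors against distance to the nearest adenine and 6mA density. I will keep the all-context 6mA calls, but choose the CpG model and threshold on those standards, excluding any sequence contexts that remain biased from domains and flanks alike.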